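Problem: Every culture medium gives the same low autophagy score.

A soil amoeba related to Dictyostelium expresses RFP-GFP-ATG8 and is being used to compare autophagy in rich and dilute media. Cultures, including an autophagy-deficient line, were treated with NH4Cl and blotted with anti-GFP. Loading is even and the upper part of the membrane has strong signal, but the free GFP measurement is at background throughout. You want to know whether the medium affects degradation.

Likely cause: You may be measuring a fragment these cells do not accumulate. In NH4Cl-treated Dictyostelium, cleavage can leave a joined RFP-GFP pair of roughly 54 kDa without detectable free GFP. If your amoeba does likewise, the 27 kDa score will stay flat despite real differences.

Remedy: First establish which fragment depends on autophagy. The Dictyostelium evidence covers a single construct and treatment, and another species may behave differently.

Image everything between 20 and 100 kDa, and predict your fragment sizes with linkers. Look below the roughly 70 kDa reporter for a band recognized by GFP and RFP antibodies, but not by an ATG8 antibody if you have one. It should weaken in the deficient line. Run untreated cultures too, to see whether slowing lysosomal digestion makes it accumulate.

If it qualifies, take background-corrected anti-GFP intensities and compute pair / (pair + uncleaved reporter). Compare this relative index between cultures given the same NH4Cl treatment. Count free GFP as additional product, in numerator and denominator, only if it is visible and autophagy-dependent.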